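A microbiologist restoring deleted genes would assume that no protein band means no rescue. Yet Mycobacterium marinum with esxB and esxA restored can grow almost normally in amoebae without detectable EsxA, probably because growth needs very little. An outcome that is so easily satisfied says little about how much activity lies behind it.

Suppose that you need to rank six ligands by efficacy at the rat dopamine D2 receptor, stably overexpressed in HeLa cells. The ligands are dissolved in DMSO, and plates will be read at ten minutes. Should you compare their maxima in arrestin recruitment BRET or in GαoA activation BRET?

GαoA activation, like bacterial growth, may be complete with only a small input. Weak ligands would then pass for strong ones, as a poorly expressing clone passes for wild type. In HEK293 cells, even very weak D2 agonists can reach dopamine's GαoA maximum. Choose arrestin, but check your own cells, since labs' findings differ.

1. Run dopamine and the weak agonist aripiprazole in both assays, up to 10 µM. Provisionally expect equal GαoA plateaus, which would disqualify that assay for ranking.
2. Rank by arrestin maxima, keeping read time and levels of the kinase GRK2 constant.
3. Before claiming pathway bias, fit the operational model and subtract dopamine's log(τ/KA) from each ligand's. Require a significant difference between pathways.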